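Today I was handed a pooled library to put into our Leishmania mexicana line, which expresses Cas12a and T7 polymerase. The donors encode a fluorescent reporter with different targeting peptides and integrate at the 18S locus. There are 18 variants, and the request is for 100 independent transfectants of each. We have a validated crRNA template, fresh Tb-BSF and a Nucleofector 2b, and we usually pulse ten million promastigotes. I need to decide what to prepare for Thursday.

My first question is whether the usual buffer can supply enough founders. It falls short when thousands of variants at deep coverage demand millions of transfectants. For that, I would combine Cas12a cutting with the Lonza Basic Parasite Nucleofector kit and 10⁸ cells per cuvette, since the kit is roughly 20-fold more efficient.

Here, though, I have 18 variants, and 18 × 100 is only 1,800 transfectants. With cutting, I can expect about one per 1,400–2,000 cells in Tb-BSF. Ten million cells should therefore give 5,000–7,000, around three times my target. One ordinary cuvette will do, and I have no reason to order anything.

On Thursday I will pulse the cells in Tb-BSF with the linearized donor pool and crRNA template, then start selection after six hours while maintaining the Cas12a drug. My yield is only an estimate, so I will plate a limiting dilution before appreciable growth. I will carry well over 1,800 viable transfectants at each passage and sequence the pool to confirm all 18.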